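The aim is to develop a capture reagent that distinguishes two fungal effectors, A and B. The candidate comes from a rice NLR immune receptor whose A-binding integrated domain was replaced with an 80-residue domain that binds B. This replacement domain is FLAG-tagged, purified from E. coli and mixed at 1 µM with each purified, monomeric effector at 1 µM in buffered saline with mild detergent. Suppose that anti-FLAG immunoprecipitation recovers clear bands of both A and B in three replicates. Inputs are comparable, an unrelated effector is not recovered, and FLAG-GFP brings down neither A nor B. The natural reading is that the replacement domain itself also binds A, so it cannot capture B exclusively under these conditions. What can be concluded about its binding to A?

The first thing to consider is whether A could reach the beads without binding your domain. If it stuck to the resin, antibody or tag, or simply precipitated, it should also have appeared with FLAG-GFP, and it did not. Comparable inputs and three replicates make a loading accident an equally poor explanation.

Could something else bridge the two? In a plant extract, another receptor might, but you used purified proteins, and the rest of the NLR, including its original A-binding domain, is absent. Each effector was tested individually, so B cannot be carrying A down. A trace bacterial contaminant is also a poor candidate, since at 1% of the bait it would supply only about 10 nM of sites and would have to recognize both partners. General stickiness of the isolated domain should have brought down the unrelated effector too.

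That leaves concentration. With both partners at 1 µM, a dissociation constant of 1 nM would put about 97% in complex, 100 nM about 73%, and 1 µM about 38% before washing. All could give clear bands, depending on how quickly the complexes dissociate during the washes. The domain could therefore prefer B a hundredfold and still recover similar amounts of both. This limits what you can say about relative affinity, or about behavior in dilute samples, in competition or within the full receptor. It does not weaken your reading, which concerns capture under the conditions you tested.

You can conclude that the replacement domain binds A directly in this assay, with an affinity that remains unmeasured, and that it is not a B-exclusive capture reagent under these conditions.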